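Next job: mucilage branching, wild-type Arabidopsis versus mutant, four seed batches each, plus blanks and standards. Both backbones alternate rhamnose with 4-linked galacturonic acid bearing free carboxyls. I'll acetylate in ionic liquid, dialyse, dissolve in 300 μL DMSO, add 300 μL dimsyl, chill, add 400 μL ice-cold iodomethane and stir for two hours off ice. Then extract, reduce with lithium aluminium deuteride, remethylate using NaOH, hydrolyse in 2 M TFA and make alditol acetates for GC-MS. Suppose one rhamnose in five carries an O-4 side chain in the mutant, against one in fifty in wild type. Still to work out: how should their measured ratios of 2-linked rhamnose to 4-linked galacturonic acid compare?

I start with one rhamnose per galacturonic acid in both backbones. Could dimsyl destroy the acid by β-elimination? That chiefly requires an esterified carboxyl, and mine meet the base as carboxylates. Esters form once iodomethane arrives, but roughly 6 mmol of it, added cold, rapidly quenches the dimsyl. Reduction then removes the esters before the NaOH step. I therefore expect little elimination, and the intact polymer should survive dialysis.

After reduction, remethylation and hydrolysis, galacturonic acid appears as the 4-linked galactose derivative with two deuteriums at C-6. Any 4-linked galactose from side chains would coelute, so I'll separate their contributions using the labelled fragments.

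Unbranched rhamnose appears as 2-linked, while rhamnose carrying an O-4 side chain moves into the 2,4-linked peak. That leaves 98 of every 100 in the 2-linked peak for wild type and 80 for the mutant, with galacturonic acid unchanged.

I expect ratios of about 0.98 in wild type and 0.80 in the mutant, making the mutant roughly 18% lower. Shared recovery and response factors may shift both values, but should largely preserve that comparison. I'll confirm that 2,4-linked rhamnose rises from about 2% to 20% of backbone rhamnose, while total rhamnose relative to galacturonic acid stays constant.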